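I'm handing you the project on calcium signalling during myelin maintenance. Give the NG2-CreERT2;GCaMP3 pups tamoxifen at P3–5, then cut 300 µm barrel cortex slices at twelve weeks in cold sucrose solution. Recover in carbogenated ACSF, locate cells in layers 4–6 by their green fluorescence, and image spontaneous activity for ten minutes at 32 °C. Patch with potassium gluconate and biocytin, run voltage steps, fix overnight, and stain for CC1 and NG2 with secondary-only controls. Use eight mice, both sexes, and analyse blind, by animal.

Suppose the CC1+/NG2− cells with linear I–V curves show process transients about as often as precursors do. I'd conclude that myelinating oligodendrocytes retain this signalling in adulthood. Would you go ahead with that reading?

The reading depends on whether the cells make myelin and whether the transients belong to them. Tamoxifen at P3–5 labels precursors that keep dividing and differentiating, so at twelve weeks their descendants include both long-established oligodendrocytes and cells only days into differentiation. The latter can already have lost NG2, gained CC1 and shed much of their voltage-gated current without forming sheaths. Neither the staining nor a linear I–V curve reliably separates these stages.

Such young cells should be a minority, but selection by fluorescence could enrich them. GCaMP3 is dim at rest, and compact myelin leaves little cytoplasm to hold it. Cells with conspicuous green processes may therefore be disproportionately immature, making their resemblance to precursors unsurprising. Labelled precursor processes also run through the same tissue, so their events could be credited to a quiet oligodendrocyte nearby. Both errors would push the groups towards similar rates.

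Other concerns carry less weight. Pericytes can be labelled by this driver, but their position on vessels and NG2 staining exclude them from the CC1+/NG2− group. An occasional astrocyte could show CC1 staining and passive currents, although postnatal induction should label few, and a fill would reveal their bushy shape. Slicing and imaging at 32 °C may alter absolute rates, which limits extrapolation without erasing evidence that signalling occurs.

As it stands, the reading carries a substantial risk of assigning activity from nonmyelinating cells to myelinating ones. The ambiguity is fairly certain, though its size is unknown. Keep the experiment with two additions. First, develop the existing biocytin fills with streptavidin alongside an MBP stain, counting cells as myelinating only if their processes join MBP-positive internodes. Second, register the fills to the movies and score only events in each cell's own processes. If activity persists in those cells, the conclusion is reasonable.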